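In a vesicle fusion assay, one population of membrane bubbles carries fluorescent dyes and its partner does not. Swap the labelling and a strong signal can become weak, possibly because proteins transfer dye without fusion. Replicates miss this because they all keep the same labelling. More generally, repetition cannot test a choice that it never varies.

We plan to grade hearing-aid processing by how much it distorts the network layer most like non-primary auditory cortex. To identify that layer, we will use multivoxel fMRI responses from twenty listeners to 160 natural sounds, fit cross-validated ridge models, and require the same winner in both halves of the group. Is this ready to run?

Both halves will be judged by one yardstick, so their agreement can conceal how much the yardstick decides.

| Fusion assay | Layer selection |
|---|---|
| Labelling orientation | Matching metric |
| Replicate reactions | Listener halves |
| Reported extent of fusion | Most cortex-like layer |
| Swapped labels | Representational similarity analysis (RSA) |

Here the reason for disagreement is known: regression can ignore features that cortex lacks, while RSA counts them. A highly reproducible winner can change between metrics, leaving the hearing-aid grades with less biological backing than claimed.

Before running, add RSA, choosing the layer whose pairwise sound dissimilarities have the highest Spearman correlation with the region's. Compare agreement between metrics with each metric's split-half agreement. Call one layer the cortical match only if both select it. Otherwise, grade with each candidate and keep the conclusions they share.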